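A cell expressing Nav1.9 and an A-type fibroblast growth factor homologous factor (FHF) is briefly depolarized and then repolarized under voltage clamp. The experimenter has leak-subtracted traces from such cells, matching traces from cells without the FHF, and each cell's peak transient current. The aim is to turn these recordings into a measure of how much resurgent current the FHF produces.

Channel currents add, so inward magnitude is I(t) = T(t) + R(t) + S(t). The tail T vanishes quickly. Resurgence R peaks near 2 ms and decays. S, probably window current, grows over tens of milliseconds and persists, even without FHF.

Hence I(end) ≈ S(end), and the overall maximum may simply be S. After control tails fade but before S develops, I(early) ≈ R(early). Subtracting I(end) would give R(early) − S(end), an underestimate.

Therefore, report 100 × (maximum in that early interval)/(peak transient current), without subtracting S, and report S separately.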